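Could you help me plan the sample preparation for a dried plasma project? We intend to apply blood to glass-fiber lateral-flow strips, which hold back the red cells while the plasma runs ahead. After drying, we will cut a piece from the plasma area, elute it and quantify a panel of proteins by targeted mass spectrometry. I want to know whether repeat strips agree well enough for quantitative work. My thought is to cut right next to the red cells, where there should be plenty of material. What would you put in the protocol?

Dried plasma on these strips can look even without yielding protein evenly. The first 5 mm past the red cells gives nearly twice as much protein per area as the following 15 mm, and recovery drops by roughly another quarter along that later stretch. Ordinary plasma proteins follow this pattern, so the excess is more than red-cell material. Its cause is unsettled, but the consequence is clear: equal pieces from different positions are different samples.

This holds for one strip design loaded with 250 µL of healthy venous EDTA blood, dried overnight, eluted in PBS and read by MRM. Use the following plan under those conditions, and as your starting point otherwise.

1. If your device, volume, blood source, hematocrit or storage time differs, locate the cut first. Slice three strips from one draw into consecutive 5 mm sections, elute in equal volumes and compare uncorrected total protein per area. If the sections beside the red cells are high, exclude them and start where recovery levels off.
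2. For the standard conditions, measure from the red-cell edge and take a single 1.5 × 1.7 cm piece spanning about 5 to 20 mm.
3. Elute every piece in the same volume of PBS, and measure total protein as well as your panel.
4. Multiply each response by the mean total protein across strips, divided by that strip's total protein. Even identically cut strips read high or low across all proteins together. For proteins that measure well in liquid plasma, this correction more than halves the average coefficient of variation, to about the liquid level.
5. Save the raw values, since the correction erases real differences in total protein between people.
6. Where absolute concentrations matter, verify each target against matched liquid plasma. A minority will differ more than twofold.

Write both the fixed cut and the correction into the protocol, and judge repeatability on the corrected values.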